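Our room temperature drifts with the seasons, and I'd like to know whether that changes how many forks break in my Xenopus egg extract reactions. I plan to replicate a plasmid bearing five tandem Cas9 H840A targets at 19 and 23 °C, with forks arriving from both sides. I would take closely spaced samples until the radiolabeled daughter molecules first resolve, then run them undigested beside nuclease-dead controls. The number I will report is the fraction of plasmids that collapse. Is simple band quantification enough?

Most people would start by measuring the linear and circular monomer bands, and that is the right approach here.

An array like yours misleads when it is used to ask whether broken forks finish repair. In Xenopus egg extract, forks converging on five H840A targets collapse efficiently but show no detectable completion of synthesis, even though synthesis is detectable with a single target. You are stopping when the daughters first resolve and reporting breakage. That event precedes repair, so whatever accounts for the missing completion has no bearing on your number.

Subtract background and calculate f = 2L/(L + C), with L the linear monomer signal and C the circular monomer signal. The factor of two is there because a collapse breaks one of the two daughters. Use your closely spaced samples to compare the same stage of replication at each temperature, and stay with early ones, since linear molecules are processed later. Keep the five-target plasmid and run the temperature comparison.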